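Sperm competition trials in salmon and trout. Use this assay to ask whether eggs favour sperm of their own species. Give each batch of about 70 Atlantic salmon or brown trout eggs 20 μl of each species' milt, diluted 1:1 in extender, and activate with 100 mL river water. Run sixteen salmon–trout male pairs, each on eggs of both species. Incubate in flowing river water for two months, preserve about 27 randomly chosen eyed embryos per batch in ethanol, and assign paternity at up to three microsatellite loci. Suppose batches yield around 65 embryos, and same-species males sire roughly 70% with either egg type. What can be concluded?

Inferring fertilization success from embryo paternity works straightforwardly within a species, where both males' offspring usually survive about equally. Hybrids need not, so two months of selective death could mimic a preference. The counts limit this, however. Turning an even split of 70 eggs into 70% same-species paternity requires losing about 20 hybrids, whereas only about five eggs are lost. Even if all five were hybrids, same-species sperm would have fertilized roughly 45 of 70 eggs, or 65%.

Mixing equal milt volumes also assumes comparable sperm concentration and quality, which two species may not share. Yet each male pair is tested on both egg types. A generally superior male would win on both, whereas here the winner switches with the eggs.

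The markers must also reveal paternal alleles in hybrids, since primers developed in one species can fail in another. Salmon and trout are close relatives that share many usable microsatellites, and genotyping the parents would expose such a failure, so this is unlikely to produce a reciprocal bias of this size.

The result therefore supports a real fertilization advantage for same-species sperm in both salmon and trout, of roughly 70:30, and about 65:35 even under the least favourable mortality assumption. The barrier is partial, since hybrids still form readily. The preference belongs to the eggs together with any ovarian fluid coating them, and separating those contributions would require rinsing the eggs and exchanging fluids.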